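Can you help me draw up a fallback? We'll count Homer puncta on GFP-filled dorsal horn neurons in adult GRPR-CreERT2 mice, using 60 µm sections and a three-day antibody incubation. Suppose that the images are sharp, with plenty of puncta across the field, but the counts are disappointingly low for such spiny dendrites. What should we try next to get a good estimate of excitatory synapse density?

Notice where that shortfall would lie: in one population, within tissue that otherwise stains well. A bad reagent or a short incubation should affect the surrounding cells too. When only one cell type looks depleted, the marker may simply report poorly on that type, and repeating the stain can use up months.

For GRPR neurons this is a known limitation, so don't read low counts as scarce input. Many of their excitatory synapses give little or no visible Homer signal while adjacent ones stain strongly. The reason hasn't been found, and measuring Homer1 mRNA won't help, because it isn't reduced.

I would switch markers, preferably from the first cohort. Co-inject AAV9-hSyn-flex-PSD95-tagRFP and AAV8-CAG-flex-GFP, at about 5 × 10⁹ and 2.6 × 10⁸ genome copies respectively per 300 nl. Your line needs tamoxifen four to five days after surgery, with perfusion at roughly 18 days. Skip green dendrites with no tagRFP, which probably missed that vector. On the rest, check that most spines hold a red punctum, then count the puncta in both spines and shafts.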